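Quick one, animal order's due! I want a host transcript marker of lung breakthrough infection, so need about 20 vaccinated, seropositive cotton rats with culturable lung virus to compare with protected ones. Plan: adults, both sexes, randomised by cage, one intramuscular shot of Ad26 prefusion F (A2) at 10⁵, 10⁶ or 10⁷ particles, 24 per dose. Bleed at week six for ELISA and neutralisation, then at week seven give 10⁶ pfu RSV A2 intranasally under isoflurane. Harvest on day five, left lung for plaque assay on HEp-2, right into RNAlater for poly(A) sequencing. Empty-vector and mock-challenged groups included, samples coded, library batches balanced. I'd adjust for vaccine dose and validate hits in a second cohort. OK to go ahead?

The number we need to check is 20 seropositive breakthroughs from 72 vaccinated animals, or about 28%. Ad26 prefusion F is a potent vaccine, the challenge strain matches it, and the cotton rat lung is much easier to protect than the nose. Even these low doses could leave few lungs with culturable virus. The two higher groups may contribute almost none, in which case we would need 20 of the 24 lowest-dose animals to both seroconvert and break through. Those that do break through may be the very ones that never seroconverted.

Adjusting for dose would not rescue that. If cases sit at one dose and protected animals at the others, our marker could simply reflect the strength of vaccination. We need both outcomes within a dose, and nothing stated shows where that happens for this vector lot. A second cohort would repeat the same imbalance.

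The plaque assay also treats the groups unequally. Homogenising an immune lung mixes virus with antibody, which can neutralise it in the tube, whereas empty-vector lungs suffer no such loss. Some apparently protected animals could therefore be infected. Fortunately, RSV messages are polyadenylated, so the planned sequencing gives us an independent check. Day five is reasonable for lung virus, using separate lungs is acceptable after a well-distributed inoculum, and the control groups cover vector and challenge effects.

That leaves the shortage of cases. Can dose alone separate being seropositive from being protected? With a matched strain, the antibodies that qualify an animal are aimed at exactly the virus it receives. If a modest response clears the lung, lowering the dose simply turns protected responders into infected non-responders, and a dose-only pilot could find no useful window. We are already giving a large inoculum, so there is little reason to count on more virus either.

We need a measurable response that protects less well, and challenging with the other RSV subgroup should favour that. Antibodies raised against A2 F generally neutralise subgroup B somewhat less efficiently, so weak responders could remain seropositive yet carry lung virus. F is well conserved, however, so strong responders will probably still be protected. The mismatch needs marginal vaccination alongside it.

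I would not order for the plan as written. Switch to a standard subgroup B challenge, such as strain 18537 at 10⁵ pfu, and order a pilot with two- to threefold vaccine steps between 10⁵ and 10⁶ particles. We can then size the main cohort from the fraction that is both seropositive and culture-positive, comparing outcomes within one dose.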